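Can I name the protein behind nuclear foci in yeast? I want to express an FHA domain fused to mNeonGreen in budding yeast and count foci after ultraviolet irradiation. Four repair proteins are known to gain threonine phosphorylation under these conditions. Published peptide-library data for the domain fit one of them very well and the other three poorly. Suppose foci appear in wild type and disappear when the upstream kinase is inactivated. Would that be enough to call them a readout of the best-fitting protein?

The usual approach pairs a motif match with a kinase control, but neither identifies the substrate. Inactivating the kinase affects all its targets at once, and peptide libraries leave out the rest of each protein, its concentration and its accessibility in the cell.

In pneumococcus, an FHA sensor's localization depends on a single substrate, and residues outside the motif contribute. Giving that motif to another substrate produces no detectable recruitment there, while the original target goes on recruiting more weakly. That behavior is established in a bacterium, so in yeast treat your match as a clue and let genetics decide.

Build four strains, each with one candidate's phosphoacceptor threonines replaced by alanine. Irradiate them and check by anti-phosphothreonine blot that the remaining candidates are still phosphorylated. Then count foci alongside wild type, using the same exposure and threshold. Expect loss of a dominant site to remove most or all foci and the other mutations to do little. Recruitment could run through a partner, so describe the foci as dependent on whichever phosphosite proves necessary, even if its motif fits poorly.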